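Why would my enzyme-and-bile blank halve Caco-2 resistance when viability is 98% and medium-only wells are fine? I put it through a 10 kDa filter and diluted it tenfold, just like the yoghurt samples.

Most likely the 10 kDa filter is letting through digestive fluid components that loosen tight junctions without killing cells, so 98% viability is quite consistent. Try a 3 kDa filter, which generally preserves resistance at tenfold dilution. It may hold back small bile micelles and active enzyme fragments, but the mechanism is uncertain and the benefit varies between labs, so compare both filters on your blank.

Bile salt monomers pass either filter, and a standard 10 mM digest could still leave up to 1 mM after dilution. The blank can also be harsher than the samples, because yoghurt fat and protein bind bile and hold more of it back on the filter. If 3 kDa isn't enough, try twentyfold and fortyfold dilutions, or reduce the bile in the digestion.

Next I'd check the final solution. If you diluted in calcium-free buffer while your controls received medium, that alone could open the junctions. Use the same diluent throughout, with 1 to 2 mM calcium, and confirm pH around 7.4 and osmolality near 300 mOsm/kg. If you stopped digestion with an inhibitor such as Pefabloc, it also passes the filter and needs its own control. Intact protease is less likely after filtration, though a leaky unit could let some through.

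One plate should settle it. Compare diluent alone, the complete blank, bile only, enzymes only and any inhibitor, all filtered and diluted as now, plus the blank filtered at 3 kDa. Read resistance at baseline, 30 minutes, two hours and your usual endpoint, keeping the temperature constant. If bile alone reproduces the drop, you have your answer. If enzymes alone do, use a fresh 3 kDa filter or heat inactivate them. Recovery overnight in fresh medium would support reversible junction opening, and Lucifer yellow will show whether there is appreciable leakage.

Aim for conditions where the blank retains roughly 85 to 90% of control resistance, and treat the yoghurt identically, checking recovery because 3 kDa also removes larger peptides. If you have to dilute away your effect, shorten the exposure or remove bile with cholestyramine, checking that it doesn't also remove your compounds of interest. Until then, don't interpret higher resistance with yoghurt as barrier protection, because those wells may simply be receiving less free bile.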